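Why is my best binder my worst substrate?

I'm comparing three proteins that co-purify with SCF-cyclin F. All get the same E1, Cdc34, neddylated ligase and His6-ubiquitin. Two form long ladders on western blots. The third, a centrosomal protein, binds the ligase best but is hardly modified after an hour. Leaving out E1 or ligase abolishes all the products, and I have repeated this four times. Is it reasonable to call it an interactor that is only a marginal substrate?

A faint ladder arises whenever transfer is slow for a particular combination of substrate, enzymes and ubiquitin. The substrate may be poor, but the ubiquitin can also be responsible. A His6 tag can sharply reduce modification of one protein while the same ligase handles others normally. You would then see reproducible weakness, clean dropouts and two healthy ladders, just as you do now.

So hold off on that label until you have swapped the ubiquitin.

1. Take the centrosomal protein and one strong substrate. Give each untagged ubiquitin in one tube and His6-ubiquitin in another, both at 75 µM. A third tube with Flag-ubiquitin helps separate a His6 problem from intolerance of tags generally.
2. Keep the rest identical: 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated SCF and 5 mM Mg-ATP. Include ligase dropouts.
3. Incubate at 30°C, quenching portions in SDS buffer after 0, 2, 5, 15, 45 and 90 minutes.
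4. Detect with substrate antibodies. Using the unsaturated, unmodified band as U, plot 1 − U(t)/U(0) and compare initial slopes after subtracting the dropouts. Ladder brightness depends too much on the antibody.

If removing the tag helps only your centrosomal protein, the earlier comparison was unfair. If it helps both about equally, the tag or that stock is generally impaired. If it helps neither, look at folding, binding under assay conditions and any required priming modification. Try UbcH5b separately too, raising it to 1 µM with 150 nM ligase if the reaction is sluggish.

Base the final order of all three on untagged ubiquitin. Your two positives still stand as in vitro substrates.

This behaviour rests on limited qualitative evidence, and its frequency is unknown. Charge repulsion is an untested explanation, so your protein's isoelectric point cannot excuse it from the check. Nor is Flag guaranteed to be harmless.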